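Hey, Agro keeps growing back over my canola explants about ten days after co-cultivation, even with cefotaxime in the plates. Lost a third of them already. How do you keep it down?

I'd switch to timentin at 300 mg/L, going up to 500 if needed. Cefotaxime often only holds Agrobacterium back, and regrowth at ten days fits the drug fading while survivors recover. In order, I'd fix these:

1. Keep the antibiotic fresh. Add it once the medium is below about 55°C, use plates within a week or two, and transfer weekly for the first month. Carbenicillin at 500 mg/L also works, unless your strain is resistant, as AGL1 is.
2. Start with fewer bacteria. Inoculate at an OD600 of 0.1 to 0.2, blot well, and co-cultivate for two days at about 22°C on filter paper. A visible halo by then means the load is too high.
3. Wash before plating. Rinse three times in sterile water, soak for 10 to 15 minutes in liquid medium with 500 mg/L timentin, and blot dry.
4. Keep plates dry. Use micropore tape and space the explants out, since condensation spreads bacteria and tissue lifted off the agar escapes the drug.

For this batch, discard the slimy explants, then wash the clean ones and move them to fresh plates today. Streak some of the growth on fresh cefotaxime and timentin plates to see which holds it. If neither does, try meropenem at 25 to 50 mg/L and restart from a clean glycerol stock, as you may have a contaminant.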